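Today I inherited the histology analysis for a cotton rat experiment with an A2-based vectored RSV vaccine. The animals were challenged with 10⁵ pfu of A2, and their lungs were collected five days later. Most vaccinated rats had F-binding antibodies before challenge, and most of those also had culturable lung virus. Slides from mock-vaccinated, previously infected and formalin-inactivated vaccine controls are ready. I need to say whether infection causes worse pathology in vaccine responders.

Rejecting this experiment because the challenge was matched would waste usable animals. Matching causes trouble when a potent vaccine protects virtually every seroconverter, leaving none with both antibodies and lung virus. That calls for a subgroup B challenge plus marginal vaccine doses. Here, most seropositive rats already have replicating virus, so I can proceed with the A2 material. I'll have the slides scored blind, confirm that formalin-inactivated vaccine significantly raises alveolitis over both negative controls, and compare the infected responders, as their own group, with all three controls.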